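The inhibitor DAPT is meant to reveal how much of a response passes through Notch signalling. In blood vessel cells stimulated with a Piezo1 channel activator, however, it can also weaken calcium entry, for unknown reasons. Responses that merely need calcium may then appear to need Notch.

BES is meant to reveal how much methane comes from methanogens. In oxygenated lake water it can also boost production, possibly by photosynthetic bacteria, so subtraction shortchanges the methanogens. In both cases a side action enters the calculation, and its direction sets the sign of the error.

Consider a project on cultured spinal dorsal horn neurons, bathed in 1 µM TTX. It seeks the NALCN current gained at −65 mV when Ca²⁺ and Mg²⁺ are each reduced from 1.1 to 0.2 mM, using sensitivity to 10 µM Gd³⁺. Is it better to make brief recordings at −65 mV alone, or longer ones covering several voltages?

Any side action of Gd³⁺ will enter this calculation too. In neocortical neurons, it appears to block an outward current that low divalents recruit alongside NALCN. As with DAPT, a second process is inhibited, but as with BES, the two effects offset each other. If spinal neurons share that current, which needs testing, NALCN would seem weak or absent at rest.

The longer recordings supply the test. Cover −100 to −50 mV in 10 mV steps, without leak subtraction, and isolate the Gd³⁺-sensitive gain. A linear relation extrapolating to zero near 0 mV justifies reading −65 mV directly. Reversal far below that calls for anchoring at −100 mV, where contamination should be least. Verify that gain per unit driving force plateaus there, and multiply the gain by 0.65. Treat the product as an approximation that sets no upper limit, since it would be too small if NALCN loses conductance with hyperpolarization, as it can in cell lines.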